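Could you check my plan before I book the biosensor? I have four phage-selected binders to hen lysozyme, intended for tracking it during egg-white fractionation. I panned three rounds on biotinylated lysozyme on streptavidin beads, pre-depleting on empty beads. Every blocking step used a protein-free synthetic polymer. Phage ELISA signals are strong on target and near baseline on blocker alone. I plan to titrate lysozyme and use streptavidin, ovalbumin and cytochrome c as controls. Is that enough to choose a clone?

Yes, that panel suits your selection. An extra control becomes a priority when the blocker contains a relative of the target. Milk, for instance, contains α-lactalbumin, which shares lysozyme's fold, and clones that recognise both can survive depletion on milk. Your blocker contained no protein, so it contributes no homologue to test. Go ahead as planned.

1. Purify the four binders and the unselected parent scaffold in the same way. The parent will show whether any binding was acquired or was already a property of the framework.

2. Immobilise lysozyme and the three controls at comparable, modest densities, and include a reference surface. Keep the same assay orientation throughout.

3. Titrate each binder against lysozyme. If you expect micromolar or somewhat tighter binding, start with twofold steps from about 0.08 to 10 µM. Extend the series downward if the responses saturate.

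4. Test each binder against the controls at the top concentration. Streptavidin covers the unrelated protein that the library met during selection. Ovalbumin covers the most abundant protein in your samples. Cytochrome c is small and positively charged, like lysozyme, so it checks for attraction based mainly on charge.

5. Run the parent scaffold against the same four proteins.

6. Fit all the lysozyme curves with the same model. Treat any Kd above your highest concentration as approximate, and report the affinities as apparent if the binders form oligomers.

A clone that binds lysozyme, with the controls and parent negative, can be read as selective within this panel. One that binds several unrelated proteins is probably sticky and should be set aside. Choose the tightest of the clean clones and try it on your egg-white fractions. If you later move to another kind of sample, check that material for lysozyme relatives and give those priority. For the present job, you can book the instrument.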